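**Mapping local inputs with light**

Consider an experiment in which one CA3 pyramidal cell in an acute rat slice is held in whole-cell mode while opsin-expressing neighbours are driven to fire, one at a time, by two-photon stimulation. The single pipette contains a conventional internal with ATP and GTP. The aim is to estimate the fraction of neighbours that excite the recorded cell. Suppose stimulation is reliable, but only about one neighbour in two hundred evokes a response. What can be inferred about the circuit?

Such a result does not by itself show that the circuit is sparse or that slicing has cut its axons. Reliable stimulation confirms that a neighbour fired, but a silent synapse still looks exactly like an absent one.

The recording solution deserves attention. When rat CA3 pyramidal cells are patched in pairs in acute slices, ATP and GTP in the internal conceal most of their connections. Fewer than 1% of pairs appear connected, whereas about 4% do when both are omitted, and even that is a lower bound. Optical mapping leaves the presynaptic cell unpatched, so the same effect cannot be assumed and should be checked directly.

Make a second internal lacking both nucleotides. Alternate the two solutions between slices from the same animals, keeping the stimulation unchanged. Test hundreds of cell pairs per solution, look out for rundown in the nucleotide-free recordings, and score responses without knowing which solution was used. Report each detection rate with its solution. If the rate is clearly higher without nucleotides, masking is indicated, and the mapping should proceed without them.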